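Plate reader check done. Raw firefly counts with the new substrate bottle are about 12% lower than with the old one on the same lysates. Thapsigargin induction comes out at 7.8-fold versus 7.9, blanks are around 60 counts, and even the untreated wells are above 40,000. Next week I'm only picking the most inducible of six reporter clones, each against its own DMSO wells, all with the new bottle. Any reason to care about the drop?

No, go ahead with the new bottle. A 12% drop that affects treated and untreated wells equally cancels out of the ratio, as your 7.8 versus 7.9 shows, and your untreated signal is over 600 times the blank. Even a much dimmer clone would be comfortably measurable.

For next week:

- Let the substrate reach room temperature and keep the delay before reading consistent.
- Run at least three DMSO and three thapsigargin wells per clone at similar confluence.
- Look at raw counts alongside fold induction, favouring the brighter, healthier clone if two are close, and freeze the runner-up too.

Just note the bottle change in case you compare raw counts with older runs.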